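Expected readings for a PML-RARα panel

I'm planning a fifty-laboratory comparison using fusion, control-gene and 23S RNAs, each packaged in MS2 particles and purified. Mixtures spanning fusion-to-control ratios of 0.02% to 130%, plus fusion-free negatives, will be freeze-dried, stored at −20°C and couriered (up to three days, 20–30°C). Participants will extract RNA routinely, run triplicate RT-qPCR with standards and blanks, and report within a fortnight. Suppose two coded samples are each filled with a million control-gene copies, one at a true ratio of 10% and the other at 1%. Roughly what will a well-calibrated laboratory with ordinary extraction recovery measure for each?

Warming in transit could make sample decay look like poor performance, but the MS2 coat shields the RNA from nucleases and freeze-drying slows hydrolysis. To halve a ratio, the fusion RNA would have to suffer an extra 50% loss relative to a control packaged the same way. That is implausible over three days at 20–30°C in sealed, dry vials.

Extraction deserves more thought, because routine leukaemia methods were developed for cells, which can be pelleted and supply enough RNA to act as their own carrier. A million short transcripts amount to only about a picogram, which alone could precipitate poorly. Your packaged 23S RNA can supply that bulk if added in carrier quantities, and any remaining loss should affect both targets similarly. The particles open in phenol or guanidinium but will not pellet like leukocytes, so tell participants to lyse the reconstituted material directly.

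As a rough illustration, 50% recovery with a tenth of the extract represented in each PCR gives 50,000 control copies and either 5,000 or 500 fusion copies. Even a further tenfold loss in extraction or reverse transcription would leave both samples measurable.

A well-calibrated laboratory should therefore report about 10% and 1%, roughly tenfold apart, with ordinary deviations of perhaps 1.5- to twofold. Its absolute counts will fall below the fill values, probably to tens of thousands of control copies per reaction depending on the volumes used, but those shared losses cancel in the ratio.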